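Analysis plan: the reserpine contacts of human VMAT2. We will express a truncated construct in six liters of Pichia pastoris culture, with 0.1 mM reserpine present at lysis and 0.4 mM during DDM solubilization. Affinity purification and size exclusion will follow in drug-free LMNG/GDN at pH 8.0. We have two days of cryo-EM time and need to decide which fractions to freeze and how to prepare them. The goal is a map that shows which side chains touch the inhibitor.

The natural first choice is to freeze whichever peak moves in response to reserpine, trusting so tight an inhibitor to be there still. With this construct and host, that route yields an empty, lumen-facing transporter. The peak moves because some VMAT2 associates with yeast cytochrome c oxidase. Why the site is vacant is unsettled, but the purified complex binds fresh reserpine without a proton gradient and gives a cytoplasm-open structure. We will therefore proceed as follows.

1. We will retain reserpine during extraction, since it promotes the particle we want. The oxidase complex can reach about 3 Å, whereas VMAT2 alone reconstructs poorly.

2. We will identify each peak by gel and by mass spectrometry searched against the Pichia proteome as well as our construct. Yellow color and multiple bands point to the oxidase complex. Elution position will not count as evidence of binding or oligomerization.

3. After reserving an aliquot of each peak, we will incubate the purified protein with 100 µM reserpine for 2 hours on ice. This is the step on which the bound structure depends. Enough drug survives one drug-free size-exclusion run to give a bound map, so a final polishing run is acceptable.

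4. Because results differ between labs, we will measure reserpine per transporter by LC-MS in every peak, before and after that incubation. We will remove free drug first and subtract micelle background using a matched nonbinding mutant. The unshifted peak gets its own measurement, since the oxidase might select empty transporter.

5. We will reconstruct the complex and assign contacts only where ligand density supports them. We will describe the oxidase association as probably nonphysiological, noting that the reserpine-bound structure obtained this way agrees with independent structures.

Unless our measurements show that the extraction doses alone fill the site, both microscope days will go to oxidase complex dosed again after purification.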